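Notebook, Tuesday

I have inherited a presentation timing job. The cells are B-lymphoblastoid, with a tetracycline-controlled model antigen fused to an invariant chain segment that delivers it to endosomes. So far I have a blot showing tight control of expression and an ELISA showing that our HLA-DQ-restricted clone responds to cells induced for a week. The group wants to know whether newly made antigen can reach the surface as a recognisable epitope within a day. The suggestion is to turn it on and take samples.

My first concern is whether turning the gene on will build in a long delay. That happens with stable nuclear proteins, which feed class II slowly from an accumulated pool. Induction then trails by days, and measuring ongoing replenishment means stripping already presenting cells in cold pH 3.1 buffer for 20 minutes.

This construct goes directly to endosomes, though, so that slow supply route does not apply. The question also concerns newly made antigen. I can use the simple induction series, and a signal within about half a day would be plausible.

I will collect induced and uninduced cells at 0, 4, 8, 12, 24 and 48 hours. Each sample gets 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash, so that presentation cannot advance overnight. I will plate 100,000 targets with 2,000 T cells and read interferon-gamma at 18 hours, with a peptide titration to check the range. The earliest sample reproducibly above its uninduced partner will give me the answer.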